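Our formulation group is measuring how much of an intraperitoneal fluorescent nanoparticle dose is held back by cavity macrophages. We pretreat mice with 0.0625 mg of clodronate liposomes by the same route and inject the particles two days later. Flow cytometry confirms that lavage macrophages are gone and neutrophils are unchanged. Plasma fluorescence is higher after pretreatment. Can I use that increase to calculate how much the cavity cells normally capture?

No, because reduced liver clearance could also raise plasma fluorescence. That little clodronate still reaches Kupffer cells and removes most within 24 hours, however quiet the lavage looks. Some omental macrophages may disappear too.

Run liver and omentum alongside lavage, with controls, one day after pretreatment and at particle injection. Enumerate F4/80-high, CD11b-intermediate Kupffer cells before scoring TIM4. Postponing the particles until numbers rebound will not restore the original population, since the liver refills with initially TIM4-negative cells. To isolate the transferred cells' contribution, compare depleted mice with and without added-back cavity macrophages.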